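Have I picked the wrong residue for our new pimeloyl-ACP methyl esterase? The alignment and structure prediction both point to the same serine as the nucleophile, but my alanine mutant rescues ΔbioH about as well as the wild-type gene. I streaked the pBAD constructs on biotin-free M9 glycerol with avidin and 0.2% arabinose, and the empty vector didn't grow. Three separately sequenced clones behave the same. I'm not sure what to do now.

Your serine is probably still right. Cells need very little biotin, so at 0.2% arabinose, trace activity from the mutant or rare mistranslation back to serine could be enough.

Spot washed dilutions of mutant, wild type and empty vector on your avidin plates with 0, 0.0002, 0.002, 0.02 and 0.2% arabinose, plus a 0.2% glucose plate for repression and a biotin control without avidin. Score on glycerol without arabinose, or at the lowest concentration where the wild type grows well. If the mutant grows only with more induction, overexpression was hiding the defect, which fits loss of the nucleophile. If both grow throughout, go to single copy.

Then compare the proteins, purified from ΔbioH cells, ideally on pimeloyl-ACP methyl ester, with a serine and triad histidine double mutant as a further control. Use a dilution series, since excess enzyme can hide the defect here too. I'd only look for another nucleophile if the serine mutant keeps substantial activity there.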